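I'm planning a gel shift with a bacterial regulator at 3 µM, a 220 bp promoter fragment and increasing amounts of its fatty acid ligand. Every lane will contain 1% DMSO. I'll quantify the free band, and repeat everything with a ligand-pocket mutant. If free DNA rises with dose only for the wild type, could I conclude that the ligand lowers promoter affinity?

Solvent is the usual objection, but yours is constant across lanes.

I'm more concerned that binding is being measured by difference. Anything else that removes material gets included in such an estimate. Hydration scored as drink minus urine has this flaw, since water lost in stool counts as retained.

Your uncounted destination would be aggregates that never enter the gel. They would exaggerate binding without ligand, and their disappearance would exaggerate release. So you could conclude only that freeing the DNA depends on ligand binding.

A ligand can prevent nonspecific precipitation while hardly altering affinity, and your mutant would fail to respond under either explanation. Image the wells, and express free probe, discrete complex, smear and well signal as fractions of the DNA-only lane. If free probe rises while complex holds steady and well or missing signal falls, suspect solubilization. Then spin out precipitate and run full titrations by microscale thermophoresis with no ligand, saturating ligand and a nonbinding analogue. Claim lower affinity only if Kd rises clearly beyond replicate uncertainty and the analogue's effect.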